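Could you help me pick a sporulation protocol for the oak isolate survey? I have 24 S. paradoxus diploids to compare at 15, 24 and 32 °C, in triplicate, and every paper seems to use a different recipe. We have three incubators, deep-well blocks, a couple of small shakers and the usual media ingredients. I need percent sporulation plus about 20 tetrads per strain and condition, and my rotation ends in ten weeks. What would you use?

I'd use plates of 1% potassium acetate and 2% agar. Wild S. paradoxus generally sporulates readily without supplements, and plates give comparable aeration at three temperatures when you have only two shakers.

Grow three colonies per strain overnight in YPD at 24 °C in your blocks. Dilute 1:50 into 1% yeast extract, 2% peptone and 1% potassium acetate, and shake overnight. Wash, adjust to an OD600 of about 5, and spot 10 µL in randomized positions, six spots per plate. Incubate unsealed in loosely covered humid boxes, running each replicate as a separate batch.

Count 200 cells per spot on days 3 and 7, adding day 14 at 15 °C to distinguish slow from poor sporulation. Each full time point is 216 samples, so fix aliquots to count later. Pilot four strains first, since 32 °C may yield few or no tetrads in this species. Liquid 1% acetate is better for detailed kinetics, but only if you can shake all three conditions alike. Related species can also sporulate far worse in liquid than on plates near their upper temperature limit. That may not hold for S. paradoxus, so try both at 32 °C before switching.

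Dissection is your bottleneck. Even pooling replicates, you need 1,440 tetrads, or about five working weeks at 60 a day. Start by week three, keep unfixed asci in water at 4 °C, and digest just before use. If time runs short, count every strain but dissect a representative dozen.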